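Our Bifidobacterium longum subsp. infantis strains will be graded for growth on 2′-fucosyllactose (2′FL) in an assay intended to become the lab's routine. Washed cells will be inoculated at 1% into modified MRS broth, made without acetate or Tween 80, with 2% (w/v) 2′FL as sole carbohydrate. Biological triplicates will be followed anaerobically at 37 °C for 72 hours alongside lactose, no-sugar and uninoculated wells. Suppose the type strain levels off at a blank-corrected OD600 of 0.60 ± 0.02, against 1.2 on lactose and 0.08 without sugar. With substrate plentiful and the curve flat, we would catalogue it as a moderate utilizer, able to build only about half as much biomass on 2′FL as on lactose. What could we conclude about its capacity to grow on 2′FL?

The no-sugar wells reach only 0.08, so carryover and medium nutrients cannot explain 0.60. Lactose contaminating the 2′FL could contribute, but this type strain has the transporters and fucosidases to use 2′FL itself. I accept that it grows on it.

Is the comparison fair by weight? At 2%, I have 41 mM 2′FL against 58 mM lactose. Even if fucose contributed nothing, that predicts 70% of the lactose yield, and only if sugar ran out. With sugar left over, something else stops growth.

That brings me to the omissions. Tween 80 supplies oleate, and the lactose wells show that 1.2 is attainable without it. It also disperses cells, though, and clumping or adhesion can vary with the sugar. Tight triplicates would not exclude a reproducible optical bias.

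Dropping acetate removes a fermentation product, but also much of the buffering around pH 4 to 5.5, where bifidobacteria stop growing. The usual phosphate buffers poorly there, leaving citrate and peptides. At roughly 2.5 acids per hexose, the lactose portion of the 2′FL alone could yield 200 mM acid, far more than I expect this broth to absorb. Yet lactose can release even more acid into the same weak buffer, and those wells reach twice the density. I cannot assume acidity explains the gap. What I have not examined is the dose, and whether 2% is actually a concentration at which this strain does its best on 2′FL. A curve that is flat over time says nothing about how its height varies with concentration.

I would ordinarily expect yield to rise and then level off, and nothing in these numbers predicts otherwise. The warning here is purely empirical: B. infantis can finish at a lower density when given more 2′FL, and cutting the dose to around a third can nearly double it. The basis for that is limited, and osmotic effects, impurities and pH all remain possible explanations. A shift that large would nevertheless erase the supposed deficit against lactose.

I would conclude only that the strain grows on 2′FL, reaching 0.60 at this dose. Before cataloguing anything, I would titrate it and a few other strains through 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with everything else as planned. I would repeat the highest-yielding condition from a fresh culture, then grade on peak density and report the concentration beside it.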